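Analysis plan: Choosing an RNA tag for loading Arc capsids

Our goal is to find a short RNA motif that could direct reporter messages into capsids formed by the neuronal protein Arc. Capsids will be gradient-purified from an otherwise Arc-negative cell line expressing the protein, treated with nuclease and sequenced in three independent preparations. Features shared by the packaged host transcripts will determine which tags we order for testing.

Motif discovery will use only transcripts enriched over a capsid-free preparation. Cellular RNA can survive purification and digestion independently of capsids, so using every detected transcript could yield tags for contaminating complexes.

Alongside each preparation, we will identically process equally many empty-vector cells and sequence the same gradient position, since this system's background is unknown. Candidates must show at least eightfold higher counts per million than that fraction, with edgeR adjusted p below 0.01. We will search them against similarly expressed, unenriched transcripts and, before ordering tags, test nuclease sensitivity after disrupting both fractions.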